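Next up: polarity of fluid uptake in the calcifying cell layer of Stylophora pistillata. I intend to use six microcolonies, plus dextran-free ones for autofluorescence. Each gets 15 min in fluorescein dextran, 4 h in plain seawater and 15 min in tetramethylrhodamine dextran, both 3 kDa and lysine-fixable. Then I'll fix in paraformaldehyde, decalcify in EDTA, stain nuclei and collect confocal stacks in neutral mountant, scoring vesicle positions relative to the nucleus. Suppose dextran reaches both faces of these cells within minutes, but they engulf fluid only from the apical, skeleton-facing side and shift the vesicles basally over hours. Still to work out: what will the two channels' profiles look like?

Let's draw a cell with the skeleton below it, the apical membrane facing that skeleton, and the nucleus as our reference. Dextran reaches both faces but enters only apically. At fixation, the fluorescein vesicles are about four to four and a half hours old, while the tetramethylrhodamine vesicles are at most about fifteen minutes old.

Could the dyes themselves set the positions? Fluorescein is anionic and tetramethylrhodamine is closer to neutral overall, so they might differ in access or in sticking to membranes and skeleton. That could change brightness or leave a surface rim. To create or reverse the pattern, however, the dye would have to redirect vesicle traffic. These are equally sized, water-soluble tracers swallowed with bulk fluid, so that is unlikely, particularly against an age difference of more than tenfold. Swapping the order would confirm it, but our prediction doesn't depend on doing so.

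We might also lose the older signal because fluorescein dims in acidic vesicles. That would matter in live imaging, but fixation collapses the pH gradients and neutral mountant restores most of the fluorescence. Could the label then escape during the long EDTA treatment? The lysines let paraformaldehyde anchor the dextran beforehand, so enough should remain in place while the mineral dissolves.

We should therefore see two offset profiles. Tetramethylrhodamine will peak on the apical, skeleton-facing side of the nucleus, with little signal basally. Fluorescein will be shifted towards the basal, mesoglea-facing side, probably in a broader distribution that includes vesicles alongside the nucleus. Most puncta should carry one colour, with some overlap in the profiles because the cells are thin and transport is not perfectly synchronous. That pattern is the expected signature of apical uptake followed by basal transport.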